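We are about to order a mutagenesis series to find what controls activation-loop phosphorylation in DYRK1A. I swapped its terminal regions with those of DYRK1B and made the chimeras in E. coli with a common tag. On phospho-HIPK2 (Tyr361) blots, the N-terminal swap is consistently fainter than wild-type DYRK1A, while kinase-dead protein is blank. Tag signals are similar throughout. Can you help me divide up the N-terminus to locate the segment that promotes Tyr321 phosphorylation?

Your swap may have changed which tyrosines are available for phosphorylation, and your antibody was raised against a different kinase. It still recognizes bacterially expressed DYRK1A-Y321F, probably through other autophosphorylated tyrosines. The faint chimera could simply have lost some of those while Tyr321 is unaffected. A blank kinase-dead lane cannot distinguish these explanations, because all sites disappear together, and repeating the blot cannot either. Hold the order until you have done the following.

1. Align the swapped regions and mark the tyrosines gained or lost.
2. Express active, kinase-dead and Y321F versions of both DYRK1A and the chimera under identical conditions, using the equivalent position in the chimera.
3. Probe this panel with your antibody, other candidate site antibodies, a general phosphotyrosine antibody and the tag antibody. Choose by performance, even if a product is sold for DYRK1A.
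4. Calculate (phospho-signal minus kinase-dead background) divided by tag signal. Leave out lanes whose tag signal is near background.
5. Examine the Y321F lanes, which matter most. An antibody that still gives signal there is not site-specific. Do not subtract that signal to estimate occupancy, since the mutation can alter activity. The evidence for cross-reaction is qualitative, and its share of the wild-type band is unknown.
6. If an antibody gives no Y321F signal, confirm that the mutant still carries phosphotyrosine elsewhere. Otherwise it may just be another inactive kinase.
7. If no antibody clearly passes, compare parent and chimera by quantitative tandem mass spectrometry, with the phosphate localized to Tyr321.

If the chimera really has less phosphate at that residue, make smaller N-terminal swaps and score them with the validated readout. If Tyr321 is unchanged, the series would be mapping some other effect. For now, your blots support tyrosine autophosphorylation, and thus folding into an active form, without identifying a residue.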